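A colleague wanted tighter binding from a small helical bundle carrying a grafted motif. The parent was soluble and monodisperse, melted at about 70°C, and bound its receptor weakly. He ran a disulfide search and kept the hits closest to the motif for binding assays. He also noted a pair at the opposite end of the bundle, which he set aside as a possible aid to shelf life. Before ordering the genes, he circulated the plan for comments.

The pair he set aside belongs in the binding screen, particularly if it joins the far ends of the helices carrying the motif. His filter assumes that a stable scaffold is already correctly arranged. Yet helices can be shifted or splayed in a protein that resists heat, and apparent KD rises as the binding-competent fraction falls. A remote tether may reposition the motif through those stiff helices. It can improve affinity by over an order of magnitude and surpass the nearby crosslinks he favored.

The revised order should contain a scaffold-only pair at those far ends, a pair near the graft junctions, and a pair connecting the motif to the remaining helix. Each needs a Cβ separation of about 3.5–4.5 Å and χ3 near ±90°, with contact and motif-shaping residues preserved.

He should scout binding broadly for the parent and every variant, then center a twofold series on each estimated KD. After rejecting disulfide-linked dimers, he should choose by affinity and off-rate. The case for distant sites rests on sparse evidence, enough to warrant a construct but not to predict the winner.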